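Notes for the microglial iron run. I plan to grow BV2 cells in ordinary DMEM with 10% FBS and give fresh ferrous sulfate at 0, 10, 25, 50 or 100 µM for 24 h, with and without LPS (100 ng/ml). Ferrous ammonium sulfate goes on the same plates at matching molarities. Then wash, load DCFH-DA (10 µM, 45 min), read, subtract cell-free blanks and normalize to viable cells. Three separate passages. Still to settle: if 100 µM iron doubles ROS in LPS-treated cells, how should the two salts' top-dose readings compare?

Both salts supply one iron per formula unit, so the top doses each deliver 100 µM, provided you use the correct hydrate masses. In aerated DMEM at pH 7.4, ferrous iron oxidises within roughly minutes and ends up protein-bound or as ferric complexes and precipitates. The ammonium salt's better shelf stability therefore gives it no advantage over 24 hours when both stocks are fresh.

The remaining difference is 200 µM ammonium and an extra 100 µM sulfate. DMEM already contains about 800 µM sulfate, and glutamine breakdown and cell metabolism typically supply a few hundred micromolar ammonium or more. Appreciable effects on lysosomal pH or microglial activation generally need millimolar ammonium, roughly ten times your addition or more, so it is unlikely to register.

Iron also catalyses DCFH oxidation, so the signal is not a pure measure of ROS production, but this applies equally to both salts.

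The top-dose readings should match within experimental scatter. If ferrous sulfate gives twice the normalised LPS-only signal, expect about twice with ferrous ammonium sulfate too. A reproducible gap would first make me check the hydrate calculation and whether one stock had oxidised.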